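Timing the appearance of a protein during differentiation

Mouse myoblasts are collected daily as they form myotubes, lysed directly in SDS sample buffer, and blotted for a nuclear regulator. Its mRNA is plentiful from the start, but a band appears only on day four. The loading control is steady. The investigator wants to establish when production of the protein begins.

Most people would lengthen the exposure and, seeing nothing, propose that translation starts on day four. Both moves assume complete extraction. Yet even 4% SDS can underreport a protein, pushing a low level below detection. A steady loading control says nothing about recovery of the target.

Test solubilization first. Prepare two equal pellets from each day, including day four. Lyse one in 4% SDS sample buffer and the other in the same buffer containing 300 mM NaCl. Sonicate and heat them alike, then run equal cell equivalents on one gel. Because salt can distort lanes, measure whole bands at unsaturated exposures, relative to the loading control.

If salt reproducibly brings out earlier bands, verify them by knockdown and use it for the entire series. An apparent switch from off to on would then be a rise from low to high. If nothing changes, retain the original buffer and call the early protein undetectable under the conditions tested.

Support for adding salt is qualitative and comes from one protein, RGC-32, so let the paired lanes decide for yours.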